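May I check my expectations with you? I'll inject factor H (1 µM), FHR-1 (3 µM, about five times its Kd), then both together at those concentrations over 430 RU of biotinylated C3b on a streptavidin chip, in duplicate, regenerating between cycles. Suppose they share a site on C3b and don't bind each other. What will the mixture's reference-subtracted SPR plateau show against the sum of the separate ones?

If they share a site, each C3b can hold only one of them at a time, so the mixture should fall short of the sum. Taking a rough Kd of 1 µM for factor H, it would occupy half the sites alone, while FHR-1 alone occupies five sixths. Together, the weights for empty, factor H-bound and FHR-1-bound sites are 1:1:5, so factor H drops to about 14% and FHR-1 only to 71%.

SPR reads mass, so I need to convert those occupancies. With fully active C3b, factor H at 155 kDa would saturate near 380 RU. FHR-1 would saturate at roughly 100 to 200 RU, depending on whether its dimer of about 80 kDa covers two C3b molecules or one. That gives about 190 RU for factor H alone and 80 to 165 RU for FHR-1, summing to 270 to 355 RU, against roughly 125 to 195 RU for the mixture. Inactive C3b would scale all of these down together.

Could the assay produce such a shortfall even with independent binding? It would need a nonlinear response, a crowded surface or readings taken before equilibrium. A few hundred RU is well within the linear range, and 430 RU of C3b is a sparse coating. Bulk refractive index contributions add and are removed by the reference, while mass transport affects how quickly you reach a plateau without changing its height. You've also excluded binding between the two proteins. Independent sites should therefore give very nearly the sum, and nothing here would remove about half the signal.

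The competition expectation holds. Your mixture's plateau will be well below the sum, roughly half of it on these estimates, and near or between the two individual plateaus. It may well be lower than factor H alone, because the lighter FHR-1 is replacing the heavier protein.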